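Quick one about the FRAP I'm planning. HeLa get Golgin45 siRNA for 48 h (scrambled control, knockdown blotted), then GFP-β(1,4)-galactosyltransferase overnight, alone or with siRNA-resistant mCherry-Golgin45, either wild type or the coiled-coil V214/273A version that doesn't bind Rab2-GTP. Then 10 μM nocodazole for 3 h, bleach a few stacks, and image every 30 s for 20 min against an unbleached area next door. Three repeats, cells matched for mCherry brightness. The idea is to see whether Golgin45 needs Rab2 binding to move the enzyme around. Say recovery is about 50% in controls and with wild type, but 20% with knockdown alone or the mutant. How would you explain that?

Nocodazole disperses the Golgi into separate ministacks, so a fully bleached stack refills mainly through recycling via the ER. Assuming exponential recovery towards the prebleach level, 50% and 20% at 20 minutes imply roughly 0.035 and 0.011 per minute, a threefold difference that 30-second sampling easily resolves.

New synthesis could contribute, but 20 minutes adds only a few percent to an overnight pool, far below the 30-point gap. Bleaching a few stacks among roughly a hundred or more also leaves ample fluorescent donor enzyme.

The substitutions could disturb other Golgin45 interactions. To explain the result, however, that damage would have to abolish essentially all rescue. GRASP55 binds the distant C-terminus, and alanine generally preserves helices, so two substitutions are less likely to disable the whole protein than to act through the known Rab2 defect. Normal Golgi localisation and GRASP55 binding would strengthen that argument, since matched brightness establishes only abundance.

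The likeliest explanation is that Golgin45 needs Rab2-GTP binding to support efficient cycling of the enzyme into ministacks. Wild-type rescue ties the defect to Golgin45 loss, while the mutant leaves exchange at the knockdown level. The residual 20% may reflect remaining Golgin45 or independent transport. These curves do not identify whether Golgi exit, ER export or delivery is the affected step.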